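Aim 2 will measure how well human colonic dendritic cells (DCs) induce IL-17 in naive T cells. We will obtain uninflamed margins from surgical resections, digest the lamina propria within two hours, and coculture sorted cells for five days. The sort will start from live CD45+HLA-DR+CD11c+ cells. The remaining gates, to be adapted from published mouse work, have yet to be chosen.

My comments concern the borrowed gates. A marker rule is only known to be exclusive among the cells on which it was tested. Another species or tissue may hold other cells that satisfy it, and their properties become averaged with the target's. In sex-reversing mouse gonads, for instance, the usual stain combination for ovarian granulosa cells also captures a separate supporting-like population.

Here the tempting rule is that CD64-negative means DC. Should poorly stimulating macrophages pass it, you would plate fewer DCs than intended and underrate their potency. Whether human colon has such cells needs checking.

The grounds for concern come from mouse colon, where about 30% of the CD64−CD24+CD103−CD11b+ gate carries CD14. Some are CD26− macrophages, also negative for F4/80, CD88 and CX3CR1, and others are CD26+ DCs that induce Th17 cells. CD64 alone leaves the former in, while a CD14 dump throws out the latter.

Please budget for a pilot that stains CD14 and CD26 together, with CD14 outside the dump channel. Sort the CD14−CD26+, CD14+CD26+ and CD14+CD26− fractions wherever present, and compare morphology, zymosan uptake and IL-17 induction. Macrophages should be vacuolated and strongly phagocytic. Fix the human gates only once those identities are confirmed.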